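Anyone counting root bacteria would assume that a reputedly stable plasmid stays put. Yet I read that some wild Rhizobium isolates shed it without antibiotic, so plating for its marker makes a strong competitor look feeble.

Even antibiotic is no guarantee. With certain constructs, Rhodopseudomonas palustris grows in kanamycin although most cells apparently have no plasmid, possibly through incomplete killing. The shared pattern is that the final reading depends on retention during growth.

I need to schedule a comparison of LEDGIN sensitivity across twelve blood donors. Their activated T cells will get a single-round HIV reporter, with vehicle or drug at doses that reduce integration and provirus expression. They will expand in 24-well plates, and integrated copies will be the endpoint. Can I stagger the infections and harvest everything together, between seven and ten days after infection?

I too would be counting a passenger after its hosts had multiplied, and uneven retention can masquerade as a difference in the starting number. Proviruses don't drop out as plasmids do, but cells expressing them appear to be outgrown, while silent ones persist. My vehicle counts would fall, hiding or reversing inhibition. I suspect that donors cultured longest would look least sensitive.

So I can't let integration be judged late, or at mixed ages. I'll harvest each donor around day 3 after its own infection, and again around day 7, freezing pellets for one batch of nested Alu-LTR qPCR. Sensitivity will come from day 3 copies per cell relative to vehicle. For each donor, late-to-early ratios that climb with dose will flag selection.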